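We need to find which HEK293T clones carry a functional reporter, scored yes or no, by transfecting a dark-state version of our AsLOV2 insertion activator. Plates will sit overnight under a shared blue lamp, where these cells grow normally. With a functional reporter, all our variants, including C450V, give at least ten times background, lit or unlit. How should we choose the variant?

Phototoxicity is the obvious worry, but your cells tolerate this lamp. The subtler issue is that something engineered to ignore a stimulus may still respond to it. A plant hormone receptor redesigned for another chemical, for instance, can still answer weakly to the hormone, probably through leftover affinity.

Similarly, C450V can switch about twentyfold overnight, which makes Q513L the better starting point for a light-insensitive baseline. Findings vary among labs, so such baselines need checking.

But a leftover response misleads only if it can move a result across the line that decides the question. Your C450V may well dim, yet even when lit it gives ten times background. A functional clone will still score yes, and a clone without a reporter will still score no. Use the C450V plasmid you have, transfect each clone, and keep those that rise clearly above their untransfected counterparts.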